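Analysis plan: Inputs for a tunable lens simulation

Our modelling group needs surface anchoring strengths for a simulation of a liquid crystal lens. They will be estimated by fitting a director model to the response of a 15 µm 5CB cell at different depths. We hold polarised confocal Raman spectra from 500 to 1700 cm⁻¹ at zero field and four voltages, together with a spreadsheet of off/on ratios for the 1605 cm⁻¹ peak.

We will recalculate the spreadsheet before fitting. Switching changes the refractive index and hence the focus, so raw ratios contain a depth- and voltage-dependent optical factor that the model would mistake for anchoring. At every depth and voltage, we will divide the 1605 cm⁻¹ intensity (S) by the polarisation-insensitive 625 cm⁻¹ intensity (N) from the same spectrum. The fit will use R = (S_off/N_off)/(S_on/N_on), with the noise in N propagated. First, we will confirm that N stays constant under polarisation rotation in a uniformly aligned, untwisted cell.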